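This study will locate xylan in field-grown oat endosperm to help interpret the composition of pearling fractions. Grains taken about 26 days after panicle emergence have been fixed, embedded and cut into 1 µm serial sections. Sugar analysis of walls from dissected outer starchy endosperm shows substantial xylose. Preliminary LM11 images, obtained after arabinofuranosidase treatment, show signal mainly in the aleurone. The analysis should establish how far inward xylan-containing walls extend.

An immunofluorescence image forms where the antibody can reach its epitope, so it reflects both the presence of xylan and its exposure. Exposure differs between neighboring tissues. Arabinofuranosidase removes one obstacle, but in differentiated oat it leaves the three to four layers under the aleurone almost unlabeled, although they respond strongly after NaOH. The primary map will therefore come from alkali-treated sections.

1. All sections will be swollen for 30 minutes in 2 M urea and washed thoroughly with PBS.
2. A pilot will vary NaOH concentration and duration, beginning at 0.1 M for 30–60 minutes at room temperature. We will adopt the mildest condition that reaches a labeling plateau with sections whole and attached.
3. Consecutive sections will receive that treatment, arabinofuranosidase or buffer only. A fourth will receive lichenase to test for obstruction by mixed-linkage glucan.
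4. Slides will be washed in PBS until neutral, with at least three changes of five minutes, and blocked with 1% BSA in PBS for 30 minutes.
5. LM11 will be applied in blocking buffer for at least one hour at room temperature and then overnight at 4 °C, followed by washing and a fluorescent secondary antibody.
6. Specificity will be tested on unmasked sections. Xylanase digestion and preincubation of LM11 with wheat arabinoxylan must each eliminate labeling.
7. Aleurone, subaleurone, lobes and maternal tissues will be assessed individually under identical imaging settings, since an overall gain in brightness can conceal a region that is still masked.

Weak maternal labeling, or sparse signal where the sugar analysis indicates plentiful xylan, will send us back to the pilot before any region is called negative. Any additional harvest date will get its own treatment comparison.

We will report location without inferring amounts from intensity. Support for this approach is qualitative and comes from oat. Deacetylation will be described only as the probable mechanism, because NaOH also breaks ferulate esters and opens up the wall.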